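Seeing the expected mass, a hasty enzymologist may accept an isolated compound as an oxygenase's true product. But the assay's added iron can replace an endoperoxide, a ring containing two linked oxygens, with an equally heavy isomer, probably by cleaving that link. The enzyme is then assigned the wrong reaction.

The general point is that conditions chosen to reveal a molecule can change its form, even where mass shows no difference. Apply this to the following problem.

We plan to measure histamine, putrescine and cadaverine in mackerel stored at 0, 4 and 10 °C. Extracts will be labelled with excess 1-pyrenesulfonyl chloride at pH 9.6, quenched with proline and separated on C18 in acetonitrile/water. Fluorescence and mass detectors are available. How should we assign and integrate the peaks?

Again, reactive chemistry comes between the molecule of interest and its identification, and it may have more than one outcome.

| Role | Enzyme assay | Fish assay |
|---|---|---|
| Reactive step | Incubation with iron | Labelling |
| Susceptible molecule | Endoperoxide | Histamine |
| False reassurance | The mass fits | One peak's mass fits |
| Resulting error | True product missed | Histamine signal missed, cadaverine possibly inflated |

The remedies differ, because added iron can often be left out, while the label is essential.

What must be learned as fact is that fully labelled histamine can give three widely separated peaks, all near m/z 640 and all showing excimer fluorescence from their two pyrenes. Linear polyamines give one each.

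Run every amine separately against a reagent blank, with excitation at 350 nm and detection near 486 nm. Search the whole gradient for peaks that increase with concentration, and check their masses. Histamine's last follows cadaverine closely, so obtain a resolution of at least 1.5 there. Use the summed histamine areas for both calibration and fish extracts.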